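Concentrated, desalted diatom medium can contain a sulfated sugar polymer and still give no signal with the enzymes that detect it. Other polymers, retained alongside it, possibly inhibit them. I note that the signal appears after purification by anion exchange.

My other reading concerns plasma mass spectrometry. Removing most of the sodium can enlarge the signals of some sodium-bound polar amino acids, probably because sodium hinders their conversion into detectable ions. In both cases, the response depends on what else arrives with the target.

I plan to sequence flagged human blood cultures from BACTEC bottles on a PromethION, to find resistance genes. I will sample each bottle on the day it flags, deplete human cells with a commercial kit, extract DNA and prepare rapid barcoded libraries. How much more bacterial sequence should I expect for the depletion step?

My calculation would assume that the detector works equally well on any extract, but substances left by preparation can depress a response. My pores stand where the enzymes and ion source stood. Unlike the sodium, though, my interferent might come from the step meant to help. I could get less sequence and overlook genes.

With BACT/ALERT bottles on MinION, untreated broth is only 30–40% human, capping the gain near 1.6-fold, and depleted extracts can destroy pores, probably through contaminants. I can only suspect the same of my equipment. So I'll extract 1–1.5 mL of untreated broth with an inhibitor-removal kit, bead-clean if A260/230 is under 2.2, and filter human reads afterwards. I'll measure the human fraction in a pilot, and only if it limits coverage will I try depletion, on split samples and separate flow cells.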